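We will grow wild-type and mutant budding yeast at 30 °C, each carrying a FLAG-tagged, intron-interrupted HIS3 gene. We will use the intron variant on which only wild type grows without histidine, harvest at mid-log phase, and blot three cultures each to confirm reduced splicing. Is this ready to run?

Not yet, because a survival test has chosen the material for a measurement of quantity. Undemanding tests can be passed with little activity. Campylobacter with partly faulty flagella, for instance, can clump normally in saline, while detergent exposes the defect, possibly by weakening adhesion.

Your wild type may likewise grow on a trace of His3. I suspect that both lanes will be nearly blank, understating the defect. Plates and blots distinguish strains over different ranges of splicing, so check each separately.

1. Build about four introns of graded strength, and test both strains by both assays.
2. Keep a weak one for plates.
3. Blot an intermediate one that gives a clear wild-type band and a reduced mutant band, even if both strains grow.
4. Include the most efficient as a detection control.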